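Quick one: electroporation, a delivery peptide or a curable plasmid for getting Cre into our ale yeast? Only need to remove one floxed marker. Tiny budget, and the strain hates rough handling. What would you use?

I'd use the curable plasmid. It's cheap, needs no purified Cre, and even a poor transformation will do, since you only need a few colonies.

Borrow a CEN plasmid with galactose-inducible Cre and a drug marker different from your floxed one, since ale strains rarely have auxotrophies. Transform log-phase cells with about 1 µg by lithium acetate and PEG, cutting the 42°C heat shock to 10 to 15 minutes. Let them recover in YPD for three to four hours before selecting, typically on 100 µg/ml nourseothricin or 200 µg/ml hygromycin.

Wash a transformant into YP with 2% galactose for about four hours, plate for single colonies, and patch to find those that have lost the marker. Some ale strains use galactose poorly, so induce overnight if necessary. Screen a few uninduced colonies too, as leaky expression often suffices. Then grow without selection for two or three passages and pick a colony that has lost the plasmid's resistance.

Confirm excision by PCR across the locus and within the marker, since ale strains are often polyploid and may carry several copies. Keep two or three clones and compare them with the parent in a small fermentation.

If lithium acetate gives nothing, electroporate the same plasmid with sorbitol recovery. I'd only pay for peptide delivery if you had to avoid introducing any further DNA.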